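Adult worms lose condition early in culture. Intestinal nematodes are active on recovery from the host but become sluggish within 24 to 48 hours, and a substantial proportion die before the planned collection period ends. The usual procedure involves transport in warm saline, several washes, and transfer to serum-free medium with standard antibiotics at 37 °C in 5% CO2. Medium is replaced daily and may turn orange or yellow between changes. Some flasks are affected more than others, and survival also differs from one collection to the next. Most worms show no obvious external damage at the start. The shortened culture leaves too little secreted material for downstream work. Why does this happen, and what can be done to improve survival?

The likeliest cause is overcrowding, since worms rapidly acidify medium and exhaust glucose. Next come gut bacteria or yeast surviving the antibiotics, then stress from slow recovery or chilling, which would explain differences between collections.

Examine and plate medium from a yellow flask. Clear medium without growth suggests crowding, while microbes indicate contamination. Deaths without yellowing point to handling.

Next time, minimise transport time at 37 °C, select vigorous worms, and give five 10-minute warm antibiotic washes. Compare your usual density with half and a quarter, using 25 mM HEPES, 0.5 to 1% glucose and twice-daily changes. Remove dead worms promptly. For contamination, add gentamicin (50 µg/mL) and amphotericin B (1 µg/mL).

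Mycoplasma is an unlikely killer, but can survive these drugs, escape plating and contaminate secretions. For vesicle or immune work, test each harvest by PCR and include ciprofloxacin (10 µg/mL in washes, 5 µg/mL in culture), checking that your species tolerates it.

Some species decline regardless. In that case, pool the first 24 hours from several collections, since dying worms contaminate later secretions.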